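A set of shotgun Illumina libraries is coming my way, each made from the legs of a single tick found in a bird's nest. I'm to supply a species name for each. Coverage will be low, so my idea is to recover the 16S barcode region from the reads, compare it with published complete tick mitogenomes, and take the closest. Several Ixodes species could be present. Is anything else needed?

Skipping PCR still leaves me trusting someone's label. JN248424.2, nominally I. ricinus, seems to contain erroneous 16S. It matches I. acuminatus perfectly, so demanding higher identity achieves nothing.

I'll add short barcode records to cover all plausible species, with several independently identified examples each, and run a bootstrapped maximum-likelihood tree on precisely the region I recover. A tick gets its name if it and its closest mitogenome both nest within that species. Where either strays, or a candidate is unrepresented, I'll pencil the name in and pursue morphology and COI.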